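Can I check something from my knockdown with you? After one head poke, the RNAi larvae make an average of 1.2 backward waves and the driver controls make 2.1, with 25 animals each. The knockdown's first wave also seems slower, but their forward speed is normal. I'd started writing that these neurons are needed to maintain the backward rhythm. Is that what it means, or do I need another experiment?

You need another experiment to claim maintenance. One poke gives a brief response even in controls, so fewer waves could equally reflect weaker touch sensation, weaker initiation or earlier turning. The slower first wave hints at a motor role, but could also follow from weaker sensory drive.

- Rescore your videos blind, separating the fraction responding, latency, wave duration and waves per responder. Extra nonresponders alone could explain 1.2 versus 2.1.
- Give a sustained stimulus to about 25 larvae per genotype. In third instars, a single filament of dental floss tied around the thorax and left on induces bouts of about three to ten backward waves. Tie blind to genotype, since tightness may affect the response. Continuous head contact in a narrow agarose channel for 30 seconds is an alternative. First check that controls produce long runs. Starting normally but stopping early supports maintenance, while long, slow runs suggest speed control.
- Include RNAi-only controls and ideally a second RNAi, to cover background and off-target effects.

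If sensation remains in doubt, bypass it by activating the mooncrawler descending neurons optogenetically, using LexA to keep expression independent. Saying the neurons themselves are needed also requires silencing them, since RNAi tests the gene's role in them.

For now, if the statistics support it, write that "knockdown reduced the number of backward waves evoked by head touch, without detectably changing forward speed."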